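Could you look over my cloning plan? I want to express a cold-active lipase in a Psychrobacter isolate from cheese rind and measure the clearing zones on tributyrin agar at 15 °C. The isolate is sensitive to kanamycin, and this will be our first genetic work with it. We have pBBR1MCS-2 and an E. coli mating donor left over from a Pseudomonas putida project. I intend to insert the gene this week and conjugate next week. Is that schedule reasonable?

Your recipient is a Psychrobacter that has never carried this vector. Although labeled broad-host-range, pBBR1MCS-2 can fail to replicate in this genus, and then even perfect mating yields no transconjugants. Start with a shuttle carrying a native Psychrobacter replicon, such as pPS-BR, or add a native plasmid's replication gene, promoter and origin to your backbone. Laboratories report mixed results, and plain pBBR1MCS-2 works in at least one strain, so mate both vectors empty into your isolate. Insert the lipase gene only after recovering intact plasmid and confirming retention over your assay's duration.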